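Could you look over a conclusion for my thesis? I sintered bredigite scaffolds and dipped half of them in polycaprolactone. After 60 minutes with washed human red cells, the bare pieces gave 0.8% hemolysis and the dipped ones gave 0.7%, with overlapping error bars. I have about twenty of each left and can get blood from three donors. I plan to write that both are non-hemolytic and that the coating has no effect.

For now, write only that no hemolysis was detected at one hour. Bredigite goes on exchanging ions long after that, so substantial lysis, and any protection from the coating, may not have appeared yet.

Repeat the experiment with one rack harvested at 1 hour and another at 24 hours, both at 37 °C. Cut equal-mass pieces to allow triplicates for each donor, and keep buffer and volume identical. Each rack needs its own cells in saline, cells in water and scaffolds without cells, because the background changes overnight.

Centrifuge twice, read 541 nm minus 700 nm, and deduct the scaffold blank. Percent lysis is 100 × (sample − saline)/(water − saline), all from the same rack. If the overnight saline tubes lyse appreciably, start again with fresher blood.

Present both times, but judge the coating at 24 hours. Before crediting it with protection, confirm that coated pieces do not strip color from dilute lysate over that period. Delayed lysis is thinly documented, so your scaffolds may not show it, and finding it would not establish harm in patients.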